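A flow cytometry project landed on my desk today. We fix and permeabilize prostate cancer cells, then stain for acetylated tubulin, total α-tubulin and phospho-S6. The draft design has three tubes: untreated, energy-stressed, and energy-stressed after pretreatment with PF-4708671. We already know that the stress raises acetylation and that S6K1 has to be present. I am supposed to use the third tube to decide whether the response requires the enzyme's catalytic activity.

I should add a drug-only tube, measure Thr389 in every condition, and test the catalytic question by genetic rescue. PF-4708671 changes two things at once: it stops the enzyme and drives up its Thr389 phosphorylation. Stress that suppresses mTORC1 takes that phosphate off. If acetylation relies on dephosphorylated S6K1 in the cytoplasm, the compound could disrupt a wholly non-catalytic role. A dim third tube would therefore prove little.

I predict that drug alone will shift acetylation below vehicle. I'll titrate it for three hours and follow 10 µM over time. For each tube, I'll divide background-corrected acetylated signal by total tubulin signal, then divide by the matched vehicle ratio. Phospho-S6 is my inhibition check, and spare cells go to a blot for phospho-Thr389 and total S6K1. I can't assume which way Thr389 goes with both treatments together.

Support for this model is slim. Restoring kinase-dead, non-phosphorylatable or phosphomimetic S6K1 to deficient cells would test it, and dosing the deficient cells would help expose off-target effects.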